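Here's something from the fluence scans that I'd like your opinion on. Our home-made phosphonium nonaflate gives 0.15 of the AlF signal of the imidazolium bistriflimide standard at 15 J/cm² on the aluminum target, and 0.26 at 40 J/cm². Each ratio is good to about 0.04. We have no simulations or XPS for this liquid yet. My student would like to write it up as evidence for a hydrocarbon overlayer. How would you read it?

I'd read it as a low AlF yield with the cause still open. An overlayer is plausible if the cation has long chains, but the rise with fluence is 0.11 ± 0.06, only about two standard deviations. Even if real, it could reflect faster aluminum overcoming a reaction barrier rather than penetrating a layer. You've also changed the anion. Triflate gives far less AlF than bistriflimide at similar fluorine exposure, and nonaflate, another sulfonate, may or may not do likewise.

Before claiming more, I'd do the following:

- Repeat both fluences and one between, four or five times each, bracketed by the standard, checking that its signal isn't saturating the detector.
- Run a liquid nonaflate with a short-chain cation. A similarly low yield would point to anion chemistry.
- Compare fluorine per unit volume, since a bulky cation lowers it without any layering.
- Get angle-resolved XPS, looking for carbon enrichment and for silicon, since grease from the synthesis could be the overlayer.

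For now, your student can report the ratios and offer alkyl shielding and anion chemistry as possible explanations.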